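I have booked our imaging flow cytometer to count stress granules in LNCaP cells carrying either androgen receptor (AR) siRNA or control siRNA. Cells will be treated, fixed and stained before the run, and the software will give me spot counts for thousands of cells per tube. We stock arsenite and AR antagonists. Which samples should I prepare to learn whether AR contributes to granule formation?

The usual choice is one high-dose arsenite tube per group, but that erases the difference you want to measure. The delay caused by AR siRNA disappears above about 100 µM, and counting more cells will not recover it.

Instead, give both groups 24 hours of enzalutamide, starting at 10 µM, followed by 20 µM arsenite. Fix separate samples at 30, 60 and 75 minutes, counting any harvesting time, and stain for G3BP1 and YB-1. Expect knockdown cells to lag in the first two samples and catch up by the third.

Run vehicle and single-agent tubes to check that, with your handling, only the combination induces granules in controls. If arsenite alone does, try less. If nothing does, titrate it with and without enzalutamide. Reserve high-dose tubes for showing that both groups can respond.

The delay rests on one siRNA, so confirm it with an independent one and check that major granule protein levels are unchanged. Apply one spot-count gate throughout, and report a closing gap as slower assembly rather than a need for AR.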